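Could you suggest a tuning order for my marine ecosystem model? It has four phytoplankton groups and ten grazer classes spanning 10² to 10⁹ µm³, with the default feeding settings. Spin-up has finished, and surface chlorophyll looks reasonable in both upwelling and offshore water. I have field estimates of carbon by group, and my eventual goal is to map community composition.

Begin with the food level at which grazers stop eating. If the defaults make it identical for everyone, tiny phytoplankton can take over and diatoms finish last, without chlorophyll revealing anything. Raising or lowering that single value is unlikely to help.

Assign each class T = 0.012·V^0.27 mmol C/m³, using its volume in µm³. Yours will span roughly 0.04 to 3. Let ingestion depend only on preference-weighted food above T, so small cells stay cropped while diatoms build up. The scaling is provisional, so judge this run and a uniform-threshold control against your field carbon before tuning further.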